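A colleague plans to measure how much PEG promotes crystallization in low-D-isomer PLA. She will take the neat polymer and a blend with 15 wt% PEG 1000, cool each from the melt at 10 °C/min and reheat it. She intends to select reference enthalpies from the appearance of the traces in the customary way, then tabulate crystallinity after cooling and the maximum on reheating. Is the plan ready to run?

The thermal program is fine, but the traces will mislead her. The blend peaks below 100 °C on cooling and has an exotherm ahead of melting. Those signs correctly indicate α′ in neat PLA, but the blend cools to α. Treating it as α′ raises its cooling crystallinity to about 1.3 times the proper figure. PEG really does promote crystallization during cooling, but this error can also create an apparent rise in the reheating maximum.

She should stop duplicate runs after cooling and collect room-temperature X-ray patterns. Neat PLA crystallized at 85 °C (α′) and 140 °C (α) supplies reference (110)/(200) and (203) positions.

Next she should integrate from the melt to T (°C), using the extrapolated melt baseline, and divide heat per gram of PLA by C + 0.74T − 0.0011T² J/g. C is 45.7 for α and 20.9 for α′. For the blend's reheating, she can approximate by fixing the α fraction and counting surplus heat before the exotherm as α′.

I would approve the plan with diffraction added and each scan assigned separately.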